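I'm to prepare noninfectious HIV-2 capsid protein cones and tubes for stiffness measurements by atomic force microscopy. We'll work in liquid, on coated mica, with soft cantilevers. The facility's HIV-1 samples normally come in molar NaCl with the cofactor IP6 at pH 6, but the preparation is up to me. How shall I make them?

I could easily inherit the most abundant additive without ever choosing it. Yet weak interactions count when there are enough molecules. DMSO spoils one enzyme assay just by numbers, crowding a dye out of the host molecule that makes it glow.

Here the salt might suppress assembly, and I'd waste days blaming bare mica on poor adhesion. HIV-2 capsid protein can yield nothing in NaCl, even at 3 M with IP6, though glutamate works within minutes. The mechanism is unknown and other labs' results vary, so I'll run a chloride tube alongside.

I'll incubate 200 µM protein with 1 M potassium glutamate and 1 mM IP6 for an hour at 37 °C. I'll use pH 7.0, as pH 6 would give mostly spheres, and check both tubes by negative staining before booking the instrument.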